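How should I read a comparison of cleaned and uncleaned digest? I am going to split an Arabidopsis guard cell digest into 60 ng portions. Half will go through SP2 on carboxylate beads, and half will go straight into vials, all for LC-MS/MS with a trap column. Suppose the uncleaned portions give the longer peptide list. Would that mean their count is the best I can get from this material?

Add mixed-length polyethylene glycol (PEG) before SP2, and don't treat the uncleaned count as a ceiling. Your supposed result is the ordinary loss from plain SP2 at nanogram input. For Arabidopsis digest on a trap column, 0.01–0.1% PEG more than reverses it, so identifications and signal exceed those of unprocessed digest. PEG probably reduces adsorption, either during clean-up or afterwards. Simply dropping the beads would forfeit that gain.

Expand your comparison to four groups: uncleaned, plain SP2, and SP2 with 0.01% or 0.1% PEG. Dose 15 µL samples from a 2% aqueous stock containing equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Bind with 6 µL of 50 µg/µL beads plus 399 µL acetonitrile, then do two 500 µL acetonitrile washes and two 54 µL elutions in 2% acetonitrile. Give all four groups 0.001% PEG 20,000 in the vial.

Look for higher counts and signal with unchanged peak widths. If both doses give the full improvement, use 0.01%.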